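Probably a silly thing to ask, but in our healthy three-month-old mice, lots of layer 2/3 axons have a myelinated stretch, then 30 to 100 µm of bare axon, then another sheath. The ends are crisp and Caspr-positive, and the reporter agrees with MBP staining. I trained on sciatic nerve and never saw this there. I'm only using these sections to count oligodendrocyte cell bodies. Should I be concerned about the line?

No, that is normal cortical myelination, and nothing you describe points to a problem with the line. Many axons in layer 2/3 are myelinated intermittently, with sheaths separated by bare stretches of tens of microns or more. This is well described for both pyramidal cells and parvalbumin interneurons. At three months, the upper layers are also still adding myelin, although many gaps persist throughout adulthood.

It does look alarming after sciatic nerve, where a myelinated axon is covered along its length, interrupted only by nodes about a micron long. A 50 µm gap there would suggest segmental demyelination. In your sections, the crisp, Caspr-positive ends indicate organized paranodes, and the agreement with MBP shows that the reporter isn't simply missing sheaths. Expect a single Caspr band where a sheath meets bare axon, rather than the familiar pair flanking a node.

Go ahead with your cell body counts. Just match cortical region, depth and age between animals, because oligodendrocyte density rises steeply toward the deeper layers and keeps increasing through adulthood. Drawing the layer boundaries on DAPI before looking at the reporter helps keep that sampling consistent.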